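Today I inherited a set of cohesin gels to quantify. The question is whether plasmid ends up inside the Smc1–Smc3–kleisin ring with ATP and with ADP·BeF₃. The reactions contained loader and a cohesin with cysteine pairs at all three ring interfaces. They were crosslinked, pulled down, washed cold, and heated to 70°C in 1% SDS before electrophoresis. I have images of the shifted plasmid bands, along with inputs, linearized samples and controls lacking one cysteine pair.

Seeing loader together with an analog makes me ask what is holding the DNA. In a native pull-down, those ingredients produce an intermediate that encloses DNA between the loader and Smc3. It survives cold salt and mimics loading, even on linearization, so I would need an hour in high salt at 32°C to clear it.

These samples, however, were heated in SDS before the measurement. The loader's channel depends on folded proteins and noncovalent contacts, and it cannot survive that treatment. Any plasmid held only that way will run as free DNA. The ring-dependent shifted bands reflect DNA inside covalently closed cohesin, so an extra warm salt incubation is unnecessary.

I will quantify the gels in the normal way. I will identify the shifted species that require all three cysteine pairs and disappear on linearization, subtract local background, and divide by input. I will also check that crosslinking efficiency is comparable between nucleotides. Then I can report entrapment within the crosslinked ring for each condition.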